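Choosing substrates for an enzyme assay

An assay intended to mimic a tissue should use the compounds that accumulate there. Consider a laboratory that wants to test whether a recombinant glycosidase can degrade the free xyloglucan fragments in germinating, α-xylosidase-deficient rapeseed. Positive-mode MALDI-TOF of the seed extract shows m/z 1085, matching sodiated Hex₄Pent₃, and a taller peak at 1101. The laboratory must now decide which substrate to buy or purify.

Buying only the ordinary heptasaccharide seems sensible if 1101 is read as its potassium adduct. Yet that peak could be a sodiated, oxidized sugar, leaving a major substrate untested. Such oxidation occurs in comparable Arabidopsis seeds but needs confirming in rapeseed.

First perform high-resolution negative-mode LC-MS/MS. Deprotonation removes the metal ambiguity, while oxidation still shifts 1061.341 by 15.995 Da to 1077.336. Fragment the latter, looking for a 136 Da cross-ring loss in place of 120 Da. If it appears, purify the oxidized form and assay it separately.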